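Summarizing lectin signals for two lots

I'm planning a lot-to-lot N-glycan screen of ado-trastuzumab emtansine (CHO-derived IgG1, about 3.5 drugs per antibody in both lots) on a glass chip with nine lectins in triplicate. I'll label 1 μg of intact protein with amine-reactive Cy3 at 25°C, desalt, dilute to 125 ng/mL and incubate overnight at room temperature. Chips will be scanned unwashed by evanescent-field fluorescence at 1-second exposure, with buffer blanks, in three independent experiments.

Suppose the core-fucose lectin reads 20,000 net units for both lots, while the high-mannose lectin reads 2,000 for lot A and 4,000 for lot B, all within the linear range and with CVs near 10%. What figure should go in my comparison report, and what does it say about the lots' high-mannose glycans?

Let's put the arithmetic up first. Dividing high-mannose signal by core-fucose signal gives us 0.10 for lot A and 0.20 for lot B. What, besides glycans, could double that number?

We might suspect the DM1, which could shield glycans or stick to a lectin. But it is a small payload spread over many lysines, and both lots carry about 3.5 per antibody. To create this gap, it would have to halve access or add 2,000 units in just one lot while leaving core-fucose binding untouched. Modest differences in drug distribution are unlikely to do that. Shared shielding would largely cancel, and shared sticking would shrink the ratio.

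Could lot B simply be brighter or more concentrated? We would need roughly a twofold difference in labeling or recovery, which should also show in the unsaturated core-fucose signal. It doesn't. Nor does steady fucose contradict a rise in high-mannose glycans, which generally lack it. If they rose from, say, 2% to 4%, the fucosylated majority would fall by only about two points, well inside our scatter.

Then we ask how signal translates into abundance. Lectin binding depends on which mannose structures are present, how accessible they are within the Fc, and whether one or both heavy chains carry them. That leaves the direction credible, but twice the signal need not mean exactly twice the glycan.

So we report a 2.0-fold higher high-mannose lectin signal in lot B (4,000 versus 2,000, or 0.20 versus 0.10 normalized), with core-fucose signal unchanged. The CVs propagate to a standard deviation of roughly 0.3 on that fold change. Lot B very likely has more high-mannose glycan, but those ratios do not mean 10% and 20% content. If the report needs percentages, we get them from released-glycan HILIC or LC-MS.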